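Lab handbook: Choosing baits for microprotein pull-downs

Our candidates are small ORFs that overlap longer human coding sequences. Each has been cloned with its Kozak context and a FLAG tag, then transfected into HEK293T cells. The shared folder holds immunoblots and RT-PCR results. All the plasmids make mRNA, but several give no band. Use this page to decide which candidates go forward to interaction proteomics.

1. Keep the blank candidates, because ribosomes can scan past a start codon stripped of its native upstream sequence.
2. Reclone each with everything from its transcript's 5′ end, both intact and with upstream AUGs mutated. That sequence can help more than its AUGs hinder, and removing them may raise yield further.
3. Compare protein and mRNA against the original by plasmid transfection, because the benefit can shrink with mRNA delivery and reverse in extracts.
4. Choose each bait's best construct individually, since evidence for this effect is narrow.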